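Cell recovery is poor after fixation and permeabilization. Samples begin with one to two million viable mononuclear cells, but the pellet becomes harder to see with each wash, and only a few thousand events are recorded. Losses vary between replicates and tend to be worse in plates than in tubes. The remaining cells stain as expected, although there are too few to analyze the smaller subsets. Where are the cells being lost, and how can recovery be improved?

The cells are most likely leaving with the supernatant after permeabilization. Fixed, permeabilized cells sediment less readily and form loose, translucent pellets, so spins and aspiration that suit live cells remove some at every wash. Variable losses that worsen in plates fit this well.

I'd address the causes in this order:

- The spin may be too gentle. After fixation, use 800 to 1,000 × g for 5 to 8 minutes, within your plate carrier's rating, with a low brake. Check that the setting is in g rather than rpm.
- Removing the supernatant may disturb the pellet. Use V-bottom plates and flick once immediately after spinning, or aspirate from the side, leaving 20 to 30 µL. Drop any unnecessary washes.
- Cells may be sticking to the plastic. Use polypropylene and include 0.5 to 1% BSA in the washes.
- Cells may be clumping. Resuspend fully before adding fixative. If you use methanol, add it ice-cold while mixing, then dilute with at least an equal volume of buffer before spinning.

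Check the cytometer first, though, because it only takes minutes. Permeabilized cells often have lower forward scatter and can fall below a threshold set for live cells. Lower it, backgate on CD45 or CD3, and confirm that you acquire most of the sample, since plate loaders can leave much of it behind.

To locate the loss, split one sample between your current and revised methods. Count after fixation, permeabilization and the final wash, saving the supernatants to spin harder. Cells in the supernatant indicate a pelleting or aspiration problem, while cells missing from both fractions suggest sticking or lysis. A good final count with few events points to acquisition.

Recovering half or more of the input is a reasonable target. If you mainly see debris, use fresh 2 to 4% formaldehyde for 10 to 15 minutes, as underfixed cells can disintegrate. If plates still perform poorly, use polypropylene tubes and pool replicates for the rare subsets.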